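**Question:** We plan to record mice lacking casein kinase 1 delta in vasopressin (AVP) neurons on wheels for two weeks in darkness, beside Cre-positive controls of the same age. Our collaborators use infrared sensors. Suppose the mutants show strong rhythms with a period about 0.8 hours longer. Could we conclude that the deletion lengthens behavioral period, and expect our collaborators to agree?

**Best answer:** The Cre driver is the usual suspect, but your controls carry it too.

You are also carrying a conclusion from one instrument to another. That is risky when a rhythm is marginal, since it may be detectable in one output or week and absent in another. Mice lacking Bmal1 in AVP neurons usually stay weakly rhythmic under infrared sensors, yet can lose wheel rhythms after 10–20 days in darkness. The cause is unknown and labs differ, so check late records if you ever score persistence in that line.

That problem concerns the survival of a weak rhythm, whereas you are measuring the period of a strong one. Your kinase deletion lengthens period by about the same amount in both assays. So yes, draw that conclusion and expect agreement. Run the two weeks as planned, estimate each mouse's period, and compare genotypes as usual.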